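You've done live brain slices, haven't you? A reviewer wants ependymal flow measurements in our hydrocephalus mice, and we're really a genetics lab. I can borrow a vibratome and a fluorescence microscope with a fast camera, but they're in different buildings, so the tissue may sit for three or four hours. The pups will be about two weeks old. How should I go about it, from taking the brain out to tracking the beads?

I haven't done bench work myself, but three or four hours should be fine. Slice first, then carry the slices submerged in room-temperature L-15, which needs no gassing.

Decapitate under your approved protocol and lift the brain into ice-cold L-15, supporting it with a spatula because hydrocephalic cortex collapses easily. Glue it down and slowly cut 250 to 300 µm coronal slices through the lateral ventricles, embedding in 3% low-melting agarose if floppy. Transfer them with a wide-bore pipette. If they tear, dissect lateral wall wholemounts, which also show flow direction better.

Anchor a slice in a glass-bottomed dish, allow 15 minutes at 35 to 37 °C, and confirm beating in brightfield. Add 1 µm fluorescent beads, starting at about 1:1,000 from a 2% stock. Once drift settles, record three to five fields at 20x for ten seconds each, at 50 to 100 frames per second. Brightfield movies at 200 or more will give you beat frequency too.

Track beads with TrackMate in Fiji, at a consistent distance from the same wall region. Report speed and straightness per mouse, aiming for five or six per genotype, analysed blind.

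Practise on wild types first, and alternate mutants with littermates so waiting times match. Fix the slices afterwards for cilia staining, since hydrocephalus itself can strip ependyma.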